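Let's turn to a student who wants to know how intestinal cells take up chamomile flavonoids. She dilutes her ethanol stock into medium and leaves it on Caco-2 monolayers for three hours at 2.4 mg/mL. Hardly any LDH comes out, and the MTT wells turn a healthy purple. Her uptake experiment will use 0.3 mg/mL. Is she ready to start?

She should test 0.3 itself, within doubling doses from about 0.04 to 2.4, holding ethanol steady. Why? Leakage can be bell-shaped, vanishing at the top, possibly because harmful compounds precipitate. And leaking cultures can still turn purple.

She scales LDH with vehicle as zero and complete lysis as one hundred, then trusts only doses preceding the first above ten. She also centrifuges cell-free mixtures: if the proportion of absorbance removed grows with dose, she has precipitation. We don't know how common this shape is, which is why she must look.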